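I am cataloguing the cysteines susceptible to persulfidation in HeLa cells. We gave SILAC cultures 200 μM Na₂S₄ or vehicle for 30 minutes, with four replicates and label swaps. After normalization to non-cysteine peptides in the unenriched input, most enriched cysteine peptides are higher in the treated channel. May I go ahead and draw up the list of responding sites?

Call your sites as usual, keeping cysteine peptides quantified in at least three replicates that rise at least 1.3-fold, with p ≤ 0.05 in a one-sample t-test of log ratios.

Induction is doubtful after brief pulses of NaSH or Na₂S, which can leave sites essentially unchanged. Those salts need piloting in your own assay, since results vary between labs and some cells gain total signal over 1 to 24 hours.

You used Na₂S₄, however, a polysulfide that modifies reduced thiols directly. Your broad increase is expected, and you need no further donor pilot.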